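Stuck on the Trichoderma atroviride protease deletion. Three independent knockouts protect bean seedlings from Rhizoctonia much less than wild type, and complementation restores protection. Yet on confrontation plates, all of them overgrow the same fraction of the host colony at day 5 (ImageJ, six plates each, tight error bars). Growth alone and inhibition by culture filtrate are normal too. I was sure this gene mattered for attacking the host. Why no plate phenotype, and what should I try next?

My best bet is that your plates measure how far Trichoderma spreads, while the protease affects how heavily it colonises or kills. A mutant can cover the same area with thinner growth, or less growth beneath the surface, and leave Rhizoctonia alive. With three knockouts and a rescue, I'd trust the seedling result.

Measure colonisation first, comparing wild type, knockouts and complemented strain at days 5 and 10. Harvest everything within the host colony's outline, down to the agar, since plugs can miss patchy or buried growth. Weigh, homogenise and extract a weighed portion. Run qPCR with Trichoderma-specific primers for a single-copy gene against a standard curve, and compare log copies per colony, with the plate as your replicate. Whether coverage hides a difference depends on the host, and spores add DNA too, so note sporulation.

More DNA doesn't prove killing, so also test host survival. At days 3, 5, 7 and 10, take about ten 5 mm plugs per plate at fixed distances behind the contact line, using fresh plates each time. Transfer them to water agar with benomyl at roughly 2 to 5 mg/L, after checking that this dose stops your Trichoderma but spares your Rhizoctonia. Score regrowth after two to four days. More survival under the mutants would explain the discrepancy. If every plug regrows, compare outgrowth rates or measure host DNA by qPCR.

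The next possibility is that the medium hides the defect. On something as rich as PDA, Trichoderma has little need to digest its host, and many secreted proteases are repressed. Run the same experiment on tenth-strength PDA or low-nitrogen minimal medium, and check expression in wild type before and at contact. A defect that appears only on poor medium points here. Your normal filtrate result doesn't exclude this, since the enzyme may only be induced by the host.

Third, the protease may act through the plant, by aiding root colonisation or inducing resistance, in which case normal plates are exactly right. Compare colony counts from washed roots, then separate the fungi, with Trichoderma on one half of a split root system and Rhizoctonia on the other. If wild type still protects better than the knockouts, the effect is plant-mediated.

If none of these separates the strains, follow both fungi by qPCR in your potting mix, since the defect may only show in soil. Save some mix and roots from your next seedling trial in the freezer so that those samples are ready.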